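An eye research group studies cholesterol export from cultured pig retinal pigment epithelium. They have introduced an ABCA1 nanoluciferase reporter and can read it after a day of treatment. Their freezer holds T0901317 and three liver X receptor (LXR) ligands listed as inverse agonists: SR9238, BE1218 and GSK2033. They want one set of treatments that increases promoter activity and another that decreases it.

Begin with where the light comes from. Vehicle wells give a signal V, which reflects basal transcription and any stimulation by endogenous sterols. A ligand changes the mixture of receptor-coregulator complexes at the promoter, producing a new signal C. That mixture depends on the exact molecule and the cell, so neither a shared scaffold nor a label earned elsewhere fixes the sign of C − V. Indeed, BE1218 partially activates an astrocytoma ABCA1 reporter that its two relatives suppress. This evidence is limited and conflicts with earlier reports, so the pig cells must be tested directly.

1. Measure C across concentrations in the intended cells and medium, alongside vehicle and a T0901317 curve. Start at or below 1 µM, since some ligands, including SR9238, can spuriously raise nanoluciferase signals above that.

2. Subtract V to obtain the direction. Divide by the span up to the T0901317 maximum, M, to remove the arbitrary light units. The response is R = 100 × (C − V)/(M − V).

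3. Vehicle now equals 0 and the reference equals 100. Plateaus near 100 indicate full agonists, lower positive plateaus indicate partial agonists, and negative values indicate suppressors.

4. Form the two sets from R at the working concentration, leaving differences within replicate error unranked. This step matters most, because an activator placed among suppressors can cancel their effect.

5. Since activation involves coactivators, seek support by measuring SRC1 recruitment to both isoforms by TR-FRET, giving LXRβ more weight. Take efficacy from R, because full recruitment can accompany partial induction. Corepressor release alone cannot establish direction.

6. Retest non-recruiters against 3 µM 24-hydroxycholesterol to detect antagonism. Blocking endogenous sterols also lowers C, so a negative R does not prove inverse agonism.

7. Confirm with endogenous transcripts and viability. Before crediting LXR, remember that T0901317 also activates PXR, and GSK2033 reportedly activates PXR, FXR and RXR.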